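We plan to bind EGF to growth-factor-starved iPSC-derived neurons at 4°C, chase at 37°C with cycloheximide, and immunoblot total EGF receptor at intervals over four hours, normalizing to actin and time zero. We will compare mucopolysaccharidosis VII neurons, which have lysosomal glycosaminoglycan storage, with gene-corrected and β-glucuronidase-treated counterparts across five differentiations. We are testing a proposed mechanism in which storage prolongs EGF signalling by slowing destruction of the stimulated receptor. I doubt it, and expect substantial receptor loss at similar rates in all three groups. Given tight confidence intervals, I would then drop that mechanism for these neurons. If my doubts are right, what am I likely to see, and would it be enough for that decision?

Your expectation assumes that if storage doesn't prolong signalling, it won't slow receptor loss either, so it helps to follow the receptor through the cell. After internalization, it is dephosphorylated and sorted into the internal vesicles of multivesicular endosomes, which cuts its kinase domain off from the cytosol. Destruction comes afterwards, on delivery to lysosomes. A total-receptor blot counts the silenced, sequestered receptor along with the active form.

That distinction would matter if you wanted to infer prolonged signalling from a lingering band. Your decision runs the other way, so what matters is whether the proposed mechanism could operate while the band disappears at a normal rate. It requires slower destruction of this very receptor, and intact receptor held up anywhere between the surface and the lysosome would still appear in a total lysate. Substantial, equally fast loss therefore removes the step on which the explanation depends.

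Your design measures that step in the neurons you care about. Cold binding synchronizes the start, cycloheximide prevents replacement, and normalizing to time zero allows for different starting amounts. Gene correction and enzyme treatment provide two separate comparisons with storage relieved, while five differentiations capture variation between cultures.

If your doubts are right, you should see the band fade substantially over four hours, along similar curves in all three groups. Run the experiment as planned, and if the intervals exclude a meaningful slowing, drop the mechanism for these neurons. Storage might still affect other cargo or other steps in signalling, but your conclusion makes no claim about those.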